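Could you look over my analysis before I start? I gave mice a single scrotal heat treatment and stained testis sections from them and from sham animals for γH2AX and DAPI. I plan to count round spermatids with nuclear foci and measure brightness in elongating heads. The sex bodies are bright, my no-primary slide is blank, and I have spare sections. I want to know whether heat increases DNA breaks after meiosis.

First, restain the spare sections with peanut agglutinin (about 5 µg/mL) added, and see whether γH2AX follows the acrosome at each stage in sham testis. The antibody may cross-react with this structure, which sits close enough to inflate nuclear scores. That is unconfirmed, and labs disagree about round spermatids. Your controls cannot settle it: omitting the primary removes cross-reactive staining too, and sex bodies only demonstrate target binding.

1. Acquire well-separated channels sequentially, with single-stain controls, in confocal planes about 0.3 µm apart. Avoid projections.
2. At stages showing overlap, dilate the acrosome mask by your measured blur and subtract it from the DAPI mask. Otherwise keep the whole nucleus.
3. Within that region, count foci reaching twice nucleoplasmic background across two planes, calibrating on untreated and irradiated tissue. Log inseparable signals as unscorable.
4. Compare background-subtracted mean intensity in elongating heads at matched steps, since steps 9–12 carry genuine γH2AX.

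A heat effect that vanishes with masking may be acrosomal. Confirm any remaining effect with an independent antibody and TUNEL.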